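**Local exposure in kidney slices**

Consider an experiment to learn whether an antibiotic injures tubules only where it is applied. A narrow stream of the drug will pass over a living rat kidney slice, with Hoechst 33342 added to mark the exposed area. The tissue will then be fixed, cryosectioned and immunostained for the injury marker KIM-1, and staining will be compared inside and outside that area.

The exposure mark should be photographed before the sections meet any liquid. In fixed tumor cryosections, hydration spreads live-applied Hoechst to all nuclei, so imaging only after immunostaining loses the mark. The effect is not established in kidney, but it is prudent to plan for it.

Cut across the exposed area and record the dye and tissue outline without buffer or mountant. Immunostain, register the two images by shape rather than by KIM-1, and locate the stream at the dry band's center. Such registration is practical, although of undetermined accuracy.

To find out whether kidney needs this precaution, photograph a spare section dry, after wetting and after the complete protocol. Hold the settings constant, omit nuclear counterstains, and keep a neighboring section dry for comparison. Spreading or fading confined to the wetted section implicates wetting without revealing the mechanism. A mark already absent when dry calls for checking delivery and processing.

If the mark survives, image it together with KIM-1, leaving out DAPI, which would mask it. Otherwise, retain the dry imaging step.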